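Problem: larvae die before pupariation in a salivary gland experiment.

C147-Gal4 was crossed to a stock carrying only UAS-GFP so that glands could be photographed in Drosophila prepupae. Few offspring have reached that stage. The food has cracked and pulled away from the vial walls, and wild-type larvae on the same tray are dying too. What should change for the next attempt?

Treat this as dried-out food. Repeat the same cross on fresh medium, keep it moist, and check incubator humidity. Confirm that wild-type larvae recover too.

The driver becomes suspect when C147, AB1, T155 or 34B expresses hid, which kills all larvae, probably by damaging vital tissues. Gland removal then requires a different driver, namely GawB-derived hsp70-Gal4, unshocked and below 30°C, with moist yeast paste. Here Gal4 drives only GFP, and animals without Gal4 are also dying, so keep C147.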